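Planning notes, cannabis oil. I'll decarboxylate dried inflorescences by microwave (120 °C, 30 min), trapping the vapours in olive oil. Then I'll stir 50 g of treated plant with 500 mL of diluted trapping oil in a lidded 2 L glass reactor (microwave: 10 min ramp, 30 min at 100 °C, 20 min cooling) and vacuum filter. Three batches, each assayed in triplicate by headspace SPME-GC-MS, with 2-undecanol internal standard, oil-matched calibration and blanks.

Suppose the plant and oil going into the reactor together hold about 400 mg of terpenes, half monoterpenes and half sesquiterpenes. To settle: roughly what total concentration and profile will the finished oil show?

Expect roughly 0.8 mg/mL total terpenes (400 mg in 500 mL, or about 0.9 mg/g), perhaps slightly less. The profile should stay near half and half, at about 0.4 mg/mL for each class.

Could the 100 °C step drive them off? Monoterpenes boil at roughly 155 to 185 °C and sesquiterpenes near 250 °C or above, and here both are dilute in an excellent solvent. Taking a rough oil-to-air partition ratio of a few hundred for hot monoterpenes, 1.5 L of headspace holds only about 1% of them. The lid limits gas exchange, the pretreated plant has little water left to carry them out as steam, and cooling returns vapour to the oil before filtration. Thirty minutes at this temperature should also cause little degradation, so heating will not materially change the estimate.

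Stirred hot oil extracts both classes well. Oil left in the filter cake reduces the volume collected but leaves the concentration unchanged. Report total and class concentrations as the mean and standard deviation of the three batch averages.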